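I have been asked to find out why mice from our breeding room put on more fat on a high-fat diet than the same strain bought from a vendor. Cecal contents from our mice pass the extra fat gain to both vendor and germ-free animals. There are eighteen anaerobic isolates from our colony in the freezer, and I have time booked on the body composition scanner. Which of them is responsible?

I should add each isolate back to our own mice after an antibiotic has abolished their extra fat gain. Vendor and germ-free mice responded to cecal contents, but those contents supplied a whole community. A lone isolate may need partners that both recipients lack, whereas in our treated mice those partners may survive or regrow.

I'll pilot vancomycin at 0.25 g/L in drinking water for two weeks, sequencing to check that my candidates fall while some residents remain. Fat accumulates slowly, so suppression must last through the entire diet period after withdrawal. Then I'll stop the drug, gavage one isolate per group daily for eight days, and start the diet.

Both controls come from our room and get saline. Untreated mice show the full trait, and antibiotic-only mice set the baseline. Each isolate's fraction restored is (isolate − baseline) / (untreated − baseline).

This approach has support from only one trait, so I'll include a pooled-isolate group to see whether restoration works here. Germ-free and vendor mice come afterward, to ask whether my hits act alone.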